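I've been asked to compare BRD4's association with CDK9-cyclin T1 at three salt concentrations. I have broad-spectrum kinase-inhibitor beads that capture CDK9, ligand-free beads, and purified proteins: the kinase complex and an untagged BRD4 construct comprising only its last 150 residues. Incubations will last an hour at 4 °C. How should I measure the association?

Bridging by some unknown lysate protein isn't a concern, because every component is purified.

Using a drug to catch one protein and reading a second as its passenger does give me pause. If the second has its own pocket for the drug, its recovery overstates the association. That is probably why VI16743 and other varied kinase-inhibitor beads enrich BRD2, BRD3 and BRD4 together, and why I'd call the full-length proteins putative direct binders even beside CDK9.

That route needs bromodomains, though, and both of BRD4's lie in its N-terminal half. My construct contains neither, while retaining the C-terminal motif that recruits CDK9-cyclin T.

An ordinary pulldown will do. I'll mix fixed amounts of the proteins at each salt concentration, capture them, wash briefly in matching buffer and blot. After subtracting the ligand-free signal, I'll report BRD4 fragment recovered per unit of CDK9.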